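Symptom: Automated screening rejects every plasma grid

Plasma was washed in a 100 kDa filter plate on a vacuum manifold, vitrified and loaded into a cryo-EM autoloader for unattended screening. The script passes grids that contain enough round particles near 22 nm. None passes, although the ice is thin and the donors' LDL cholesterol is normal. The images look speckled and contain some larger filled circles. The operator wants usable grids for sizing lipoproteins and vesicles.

Most people would wash the plasma again and refreeze, but expect the speckle to survive even prolonged washing. The membrane retains immunoglobulins and fibrinogen and passes albumin incompletely. The number of molecules overlapping a particle is roughly number concentration × particle footprint × ice thickness, or about fourteen albumins per LDL for undiluted plasma in 100 nm ice. Retained protein thus obscures LDL while larger VLDL remains discernible. The grids may be fine.

1. Match the preparation to the target. Keep the filter plate for detecting VLDL. For clearer VLDL and vesicles, use a 35 nm size exclusion column, which removes the background but also depletes LDL and HDL. For LDL sizes, use NMR or pilot density ultracentrifugation.

2. Take pilot images that resolve bilayers. Try aligned direct-detector movies with 0.55 nm pixels, −5 µm defocus and about 32 electrons/Å².

3. Rewrite the pass rule, which is the essential fix. Accept thin vitreous ice showing filled spheres of roughly 30–80 nm without a bilayer. Allow granularity and mark 18–25 nm objects as putative LDL. Do not require vesicles, which appear only occasionally, at around 50 nm. Derive thresholds and image numbers from pilot counts.

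4. Automate only the visible classes. Train vesicle segmentation on bilayers, with liposomes as plentiful examples, because whole-particle models miss rare large vesicles. Measure with a Hough circle transform, which tolerates broken rings and rejects carbon edges.

5. Validate against hand-annotated images from each preparation, since protein degrades detection. Do not convert counts to plasma concentrations, because particles stick to carbon. Vesicles above 200 nm may also flatten.

The masking evidence is qualitative, from pooled healthy plasma on one setup, and the fraction missed is unknown. Test your system by imaging purified LDL in buffer and the same amount spiked into your preparation. Greater dilution, thinner ice or higher magnification might help, but each needs testing.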